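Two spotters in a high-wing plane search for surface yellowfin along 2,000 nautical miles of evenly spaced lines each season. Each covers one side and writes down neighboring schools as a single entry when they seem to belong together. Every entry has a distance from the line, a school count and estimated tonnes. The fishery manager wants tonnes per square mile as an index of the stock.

Imagine six ten-tonne schools. Straddling the line, they become two entries of thirty tonnes, one per spotter. Far away, they become one entry of sixty. Entries halve and their size doubles, so a detection function infers that small distant patches were missed and inflates the biomass. Yet both places show six schools and sixty tonnes.

Totals therefore separate regrouping from loss. Before fitting anything, plot summed schools and summed tonnes per equal-width distance band. If both are level out to w nautical miles, treat that range as a strip, giving an index of (tonnes within w)/(2 × w × 2,000).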